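In C. elegans neurons, mNeonGreen forms puncta by itself, even though it is monomeric in vitro. With no partner protein attached, it collects in foci a little under a micrometre across in some cell bodies. A diffuse protein tagged with it could therefore appear to occupy organelles or condensates.

The usual precaution is to lower expression, but going to a single copy isn't enough. The foci are most pronounced with multicopy expression and weaker, but still present, from a single copy. Don't count on moving the tag to the other terminus either, since the foci need no fusion partner.

Why they form is unsettled. They may be solid aggregates. The main rival is accumulation in lysosomes. Limited evidence that ordinary EYFP, which acid quenches, also forms some foci argues against this, but doesn't exclude it for mNeonGreen.

For localisation work in these neurons, choose monomeric EYFP (mEYFP) over mNeonGreen. On its own, it stays diffuse even when overexpressed. Confirm that your construct carries the monomerising A206K substitution and isn't ordinary EYFP. If mEYFP doesn't suit, try another monomeric GFP derivative first, and check it on its own. Avoid mCherry, which is known to aggregate in vivo.

If you already have a punctate fusion, image the tag alone, matching promoter, expression level, neurons and age. Look across many cells, since only some have foci. Similar foci make your puncta suspect, but don't prove them false.

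Photobleaching gives a partial check. Expect foci of overexpressed mNeonGreen to recover only about 30% within 45 seconds, while the diffuse signal recovers readily. Puncta that recover readily are unlike these foci. Poor recovery settles nothing, because vesicles and genuine stable structures also recover poorly.

For puncta that matter, rebuild the fusion with mEYFP at similar expression, even if the tag alone looks diffuse. Puncta that persist don't depend on mNeonGreen, while those that vanish could be artefacts or genuine acidic compartments, which antibody staining of the untagged protein can tell apart.

The contrast between the tags holds for unfused mNeonGreen and FLAG-tagged mEYFP, expressed from the pan-neuronal rgef-1 promoter in young adult head neurons. Whether it extends to fusion proteins, endogenous knock-ins or other tissues isn't established, so check there too.

Start new constructs for these neurons with mEYFP. Report mNeonGreen puncta as possible tag artefacts until you also see them with mEYFP or by staining the untagged protein.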